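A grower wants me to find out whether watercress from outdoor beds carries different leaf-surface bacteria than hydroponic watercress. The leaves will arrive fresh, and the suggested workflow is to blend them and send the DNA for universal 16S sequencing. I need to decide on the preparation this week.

Blending would spend reads on chloroplasts. Washing lessens that in some frozen seaweeds, apparently by sparing host cells, but watercress needs its own test. I'll compare triplicate blended and washed samples, all extracted with GeneJET Genomic. Each wash gets 1.5–5 g of leaves in phosphate-buffered saline with 1% BFR Peroxyvir, shaken at 180 rpm and 25 °C for two hours. After clearing debris (300 × g, 15 minutes), I'll pellet the bacteria (10,000 × g, 10 minutes, 4 °C). If the chloroplast fraction drops and bacterial reads suffice, I'll wash the grower's samples.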